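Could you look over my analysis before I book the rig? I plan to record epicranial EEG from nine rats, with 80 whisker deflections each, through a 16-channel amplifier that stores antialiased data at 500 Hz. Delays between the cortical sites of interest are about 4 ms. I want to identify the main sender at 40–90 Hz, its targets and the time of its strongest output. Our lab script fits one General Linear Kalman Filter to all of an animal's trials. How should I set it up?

Your lab script suits this experiment. Joint fitting loses the driver in evoked rat EEG when it is run at 1000–2000 Hz with typical constants. Your amplifier stores data at 500 Hz, where a 4 ms delay spans two samples. Under those conditions, the joint fit recovers the driver, its targets and a plausible latency.

Align the epochs to the deflection, remove those with artifacts, and pass each rat's remaining trials to the filter together. Set the model order to two, since 0.004 s × 500 Hz = 2. Put both adaptation constants between 0.02 and 0.05, and use the same settings for all nine animals.

From the fitted coefficients, compute squared partial directed coherence and average it over 40–90 Hz. Sum each channel's outgoing connections to the other channels. The largest outflow marks the main sender, its strongest connections mark the targets, and its maximum over time gives the latency.

Fitting the trials separately would cost you timing accuracy, which is one of your aims. Go ahead with the joint fit.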